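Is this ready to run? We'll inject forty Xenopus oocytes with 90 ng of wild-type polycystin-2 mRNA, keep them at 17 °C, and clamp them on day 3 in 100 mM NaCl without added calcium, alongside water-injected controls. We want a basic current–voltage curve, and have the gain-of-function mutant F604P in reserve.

Your only observation falls at a time chosen for faster systems, when something merely delayed is indistinguishable from something dead. Prion-infected brain slices from normal mice, for example, look undamaged at endpoints adapted from quicker, engineered tissue, although their neurons die later. Day 3 is your premature endpoint, and would send you to the mutant unnecessarily.

Change it to day 7. For reasons still unproven, 90 ng of wild-type mRNA gives measurable current then, despite nothing detectable on days 3–5. Leave F604P in reserve, since polycystin-1 can shift its current in the opposite direction from wild type's. Inject spares for the longer culture, age the controls equally, and add a group co-injected 1:1 with dominant-negative D643K, which should suppress genuine polycystin-2 current.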